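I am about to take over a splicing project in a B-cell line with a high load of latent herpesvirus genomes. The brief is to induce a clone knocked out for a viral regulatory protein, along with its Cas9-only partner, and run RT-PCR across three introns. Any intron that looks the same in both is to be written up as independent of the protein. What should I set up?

I should add the parental line and induce all three cultures together. In BCBL-1, Cas9-only clones make far less ORF57 after induction than parental cells and still support lytic replication. Neither a band nor a functioning virus would therefore tell me that my control is normal.

My blot needs a ladder of parental lysate dilutions and an induction marker. For each intron, and several known targets, I will calculate 100 × spliced/(spliced + unspliced), since the spliced signal alone also follows transcript abundance.

For a null that matters to the write-up, the pattern sets my next move. With a low control and only the parent differing from the knockout, I will try adding the protein back in steps up to the parental amount. If splicing tracks those steps, I will change to a control near that amount. With a normal control, or identical splicing in all three, I will try acute depletion in the parent.

I will write “little influence under these conditions” only once the control matches the parent, known targets move and depletion agrees.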